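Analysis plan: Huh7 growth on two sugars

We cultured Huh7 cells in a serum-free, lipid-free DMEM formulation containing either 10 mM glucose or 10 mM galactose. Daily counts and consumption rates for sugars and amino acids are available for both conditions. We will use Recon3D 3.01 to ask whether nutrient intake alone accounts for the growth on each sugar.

The network will be amended before either sugar is simulated. As distributed, it has no route from fatty acyl-CoAs to Rtotal, Rtotal2 or Rtotal3, the stand-in chains used for biomass phospholipids. With sinks closed, both conditions would return zero. With defaults retained, a triglyceride sink would act as an extra food source and confound the comparison.

We will therefore disable sinks and demands, admit only oxygen and the formulation's ingredients, and retain default secretion. Three reversible cytosolic reactions will be introduced. The first combines one molecule each of palmitoyl-, stearoyl-, oleoyl- and octadecadienoyl-CoA into four of Rtotal-CoA, assuming equal abundance. The second and third convert Rtotal-CoA one-for-one into Rtotal2-CoA and Rtotal3-CoA.

Acceptance requires that every donor can feed a temporary demand, using an octadecadienoyl isomer other than linoleate, which human cells cannot synthesise. Phospholipids and biomass must also be producible, and the model must yield neither ATP nor carbon when all uptake is blocked.

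Only then will we apply the measured rates and maximise growth. We will draw no conclusions about lipid fluxes, since the amendment establishes feasibility alone.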